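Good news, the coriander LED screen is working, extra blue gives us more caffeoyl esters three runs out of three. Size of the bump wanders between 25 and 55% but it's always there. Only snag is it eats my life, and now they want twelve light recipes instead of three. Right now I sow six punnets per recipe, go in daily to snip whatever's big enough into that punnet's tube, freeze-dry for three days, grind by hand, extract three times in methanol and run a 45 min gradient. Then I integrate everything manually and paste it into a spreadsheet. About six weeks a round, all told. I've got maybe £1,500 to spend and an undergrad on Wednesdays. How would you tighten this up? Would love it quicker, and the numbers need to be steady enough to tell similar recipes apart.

Drop the daily snipping first, and cut each punnet once, on a fixed day and at the same hour of the light period. Picking whatever is big enough mixes ages and wounds the remaining plants, so it probably adds scatter as well as work. Sow a weighed amount from one seed lot, harvest the centre when most have a true leaf or two, and freeze immediately. Record fresh weight and leaf stage so you can spot recipes that merely slow growth.

Early and late seedlings can differ in phenolics even at the same size, so a recipe that shifts their proportions can inflate or hide a bump. That's uncertain in coriander, so if your picks span a week or more, weigh and run early and late picks separately from a few spare reference and blue punnets. If their levels or responses differ, use two harvests at the same leaf stage, in separate tubes, and compare recipes within each.

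Use three punnets per recipe in each of three rounds, reassigning recipes to positions each time. Independent rounds tell you more than extra punnets under one lamp. Match total photon flux at canopy height, screen off stray light and log temperature. If twelve won't fit at once, include your reference recipe in every batch. Analyse log concentrations with batch as a block, then retest the best three or four with more replication, since close recipes will need it.

Spend the money on a basic or secondhand bead mill, tubes and steel beads, plus a repeating pipette if it stretches. Borrow a light meter that reads photon flux. Keep the freeze-drying, which costs little labour, though small, thin samples may reach constant weight in a day or two. Try one extraction of 20 mg in 1.5 mL of 70% methanol with an internal standard. Compare it with your triple extraction on six varied samples, and switch if recovery is consistently about 90% or better. Otherwise, extract twice.

Shorten the gradient to around 20 minutes by ramping to the wash just after your last ester, checking that the peaks still separate. Set up automatic integration and batch export, and inject a pooled extract every ten samples, aiming for under 5% variation.

Put sowing and harvesting on Wednesdays with the undergrad, and start each round while you analyse the last. That should give you results about every three to four weeks.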